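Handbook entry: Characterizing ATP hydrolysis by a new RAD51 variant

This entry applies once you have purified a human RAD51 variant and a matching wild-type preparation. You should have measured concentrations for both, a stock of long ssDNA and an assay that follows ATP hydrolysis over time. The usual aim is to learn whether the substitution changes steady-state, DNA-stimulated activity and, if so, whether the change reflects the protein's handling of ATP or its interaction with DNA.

1. **Begin with 3 nucleotides per protomer.** For 2.5 μM RAD51, use 7.5 μM nucleotides. Adding a large surplus to get everything bound is the most damaging shortcut. Wild-type activity crests and then declines with increasing ssDNA, which can erase a nearly twofold advantage over a variant. Why it declines is unsettled.

2. **Run a DNA series for every protein.** Hold protein constant and ATP at 1 mM, and measure initial rates at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer. The low ratios are essential, since the tail of the curve can look like saturation.

3. **Read both the location and the height of each maximum.** If the variant peaks lower at the same ratio and extra DNA does not help, weak binding is an unlikely cause. If it needs more DNA to peak, suspect binding or assembly. Then verify protein concentrations, run a separate binding assay and show the full curves.

4. **Keep absolute rates, including those with little or no DNA.** Fold stimulation alone cannot distinguish raised basal activity from a reduced maximum, and a variant may have both.

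5. **Vary ATP at the common DNA optimum.** Cover about 5 μM to 1 mM in triplicate and fit v = kcat[E][ATP]/(Km + [ATP]), where [E] counts protomers. Saturating ATP can hide a severalfold shift in Km.

6. **Check the control before recording a variant as normal.** Wild type must have been near its own maximum. If your result conflicts with another lab's, compare DNA-to-protein ratios first.

7. **Assay strand exchange separately.** Slow hydrolysis can coexist with proficient exchange.

This guidance rests on limited evidence with circular phage ssDNA at 37 °C, pH 7.5, 1 mM magnesium and about 75 mM monovalent salt. Repeat step 2 for other buffers, oligonucleotides or recombinases, which may plateau.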